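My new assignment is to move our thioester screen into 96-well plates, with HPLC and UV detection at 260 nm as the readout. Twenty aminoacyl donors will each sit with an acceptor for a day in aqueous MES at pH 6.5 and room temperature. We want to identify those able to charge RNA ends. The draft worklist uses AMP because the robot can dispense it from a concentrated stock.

Changing detectors won't change the chemistry. AMP's doubly charged phosphate probably raises the diol's pKa, and its poor reactivity could hide hits. Adenosine better matches RNA's phosphodiester, with little side reaction at its 5′-OH. I'll accept a dilute stock and use 2 mM adenosine with 200 mM donor per well.

Keeping samples cold and near pH 5, I'll divide response-corrected 2′-, 3′- and bis-ester areas by all adenosine-derived areas. Since the effect isn't consistent across labs, I'll add a few AMP wells and check both acceptors against duplex RNA.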